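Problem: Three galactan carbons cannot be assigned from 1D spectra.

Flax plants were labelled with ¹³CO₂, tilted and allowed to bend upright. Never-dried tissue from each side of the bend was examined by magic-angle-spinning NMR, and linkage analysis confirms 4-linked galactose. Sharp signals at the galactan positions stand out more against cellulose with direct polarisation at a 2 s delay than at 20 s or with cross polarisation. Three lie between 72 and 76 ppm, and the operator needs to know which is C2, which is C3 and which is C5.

The standard remedy is direct-polarisation INADEQUATE with fast recycling, which falls short when galactan is immobile and disordered. That happens in severe conifer compression wood, even when never dried. Its broad galactan lines overlap cellulose, and assignment calls for cross-polarisation proton-driven spin diffusion with 30 ms mixing, then subtraction of opposite-wood slices at 78.5 and 69.5 ppm.

Although this sample also comes from a bent stem, its galactan signals are sharp and favoured by the short delay. The chains producing them are mobile, so the standard remedy is right. All that is missing is information about which carbons are bonded.

1. Keep the rotor sealed and use the temperature and spinning rate that gave the sharp signals.
2. Set up a refocused INADEQUATE with direct polarisation and a 2 s recycle delay. Make the double-quantum window wide enough for all the carbohydrate pairs.
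3. Optimise the echo delays on the galactan signals, and collect enough indirect points to separate the crowded pairs.
4. Process with only light broadening, so that the three close lines stay distinct.
5. Locate C1 near 105 ppm. Its partner on the same double-quantum row is C2, and the row should lie at the sum of the two shifts.
6. Find the second row containing C2, where the partner is C3. Confirm that C3 also pairs with C4 near 78.5 ppm.
7. Identify C5 as the other partner of C4, and confirm that it pairs with C6 near 62 ppm. If the C2–C3 pair is weak because the shifts are close, rely on the links to C1, C4 and C6.
8. Compare the six shifts with the 1D spectrum and with reference values for β-(1→4)-galactan.

The problem is solved when each of the three lines has a place in one connected residue. Each side of the bend can be assigned from its own spectrum. Avoid reading intensities as amounts, because fast recycling favours mobile material.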